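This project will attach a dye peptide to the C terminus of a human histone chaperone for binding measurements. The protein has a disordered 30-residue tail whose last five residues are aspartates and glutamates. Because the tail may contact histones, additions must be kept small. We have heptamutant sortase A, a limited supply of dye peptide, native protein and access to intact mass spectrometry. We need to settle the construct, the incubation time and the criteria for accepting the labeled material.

**Construct.** We will place one glycine between the native tail and the recognition motif, and retain the customary glycine after the motif. This is the most consequential choice in the plan. Direct fusion looks reasonable because the tail is exposed, but an acidic cluster in the five or so preceding positions can leave ligation unfinished after hours, regardless of flexibility.

With one glycine, roughly nine tenths conversion within four hours is a reasonable planning figure. If the chaperone degrades on that timescale, we will accept a ten-residue glycine-serine spacer, which can bring completion within about half an hour.

**Pilot.** Those expectations assume 50 µM substrate, 10 µM heptamutant sortase and 10 mM triglycine at room temperature, pH 6.8 and 50 mM NaCl. We cannot afford a 200-fold excess of dye, so labeling may be slower or less complete. The pilot will therefore use the dye peptide at its production concentration, with aliquots taken every 30 minutes for four hours. It will run at room temperature, since a short, cold incubation would probably leave much of the protein unlabeled.

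**Quantification.** We will deconvolute each intact mass spectrum and integrate product (P), substrate (S) and hydrolyzed protein (H). Solvent adducts, including acetonitrile at +41 Da, will be assigned to their parent species. Conversion will be calculated as P / (P + S + H). The preparative reaction will be stopped at the time when product levels off.

**Acceptance.** Labeled and native chaperone will be compared in a histone-binding assay, and we will accept the material if they agree within assay precision. A small insertion does not guarantee preserved function.

**Limitations.** Support for this design is narrow, and charge itself has not been established as the cause. Our own time course will take precedence over the planning figures.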